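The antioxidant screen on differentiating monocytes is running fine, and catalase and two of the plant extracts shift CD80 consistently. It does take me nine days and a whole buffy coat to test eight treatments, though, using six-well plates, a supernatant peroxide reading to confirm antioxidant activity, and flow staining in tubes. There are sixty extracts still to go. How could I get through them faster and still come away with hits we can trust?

I'd move both culture and staining into 96-well plates. At 100,000 monocytes per well, sixty extracts at two concentrations in duplicate need about 30 million cells including controls, which one buffy coat usually supplies.

1. Seed in 200 µl with your usual cytokines and schedule, filling edge wells with PBS. Scatter vehicle and catalase wells across each plate, and include your two hits to check that the effect survives miniaturisation.
2. Stain for CD80 and viability in V-bottom plates, using a plate sampler if available. Pool a little from each duplicate as an unstained control, because many extracts fluoresce.
3. Run three donors, staggered or from frozen monocytes, and normalise to each plate's vehicle. Define hits beforehand, for example as shifts beyond three vehicle standard deviations in at least two donors, with viability preserved.
4. Retest hits as dose responses in new donors, adding CD86, HLA-DR and an endotoxin test, since contaminated extracts can shift CD80.

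Save the peroxide assay for hits, with cell-free, peroxide-spiked controls, because polyphenols can generate peroxide and interfere with peroxidase assays. In monocytes becoming DCs, days of catalase can lower medium peroxide yet raise intracellular oxidants, possibly through increased production. Extracts may differ, so check CellROX or GSH/GSSG early and late, for hits and catalase, before calling the mechanism antioxidant. If oxidation rises, test whether MitoQ, starting around 20 nM, reverses the CD80 shift.

Allow about six weeks including confirmation. If cell recovery is poor, 48-well plates are a good fallback.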